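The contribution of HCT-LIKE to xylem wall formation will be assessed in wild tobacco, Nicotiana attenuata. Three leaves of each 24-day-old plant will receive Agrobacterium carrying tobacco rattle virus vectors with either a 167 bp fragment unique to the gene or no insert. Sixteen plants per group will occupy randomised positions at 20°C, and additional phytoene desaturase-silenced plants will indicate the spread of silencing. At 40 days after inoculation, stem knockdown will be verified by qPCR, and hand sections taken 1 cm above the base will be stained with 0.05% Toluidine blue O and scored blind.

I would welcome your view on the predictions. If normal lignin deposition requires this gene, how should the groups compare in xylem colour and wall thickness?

Toluidine blue O stains lignified walls blue to blue-green, whereas walls rich in polysaccharide but poor in lignin tend towards purple or pink. Inoculation at 24 days precedes most stem growth, so much of the basal xylem sampled 40 days later should have formed after silencing became established. Any lignin deposited earlier will remain, making the younger, outer xylem the most informative region, provided you compare it beyond the immature cells next to the cambium.

Could Agrobacterium or the virus itself weaken the walls and mimic a gene effect? The empty-vector plants receive both, at the same age and temperature, so a general response to infection will appear in both groups. To explain a difference, infection would have to be substantially more damaging with the insert, and a short, gene-specific fragment gives little reason to expect that. The comparison is sound, with stem qPCR confirming knockdown in the relevant tissue.

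Colour is the more direct prediction, since thickness also depends on cellulose and hemicellulose. Some patchiness is also likely because silencing is seldom uniform.

If the gene is required, empty-vector plants should have thick, evenly blue-green xylem walls and open vessels. Silenced plants should have paler or more purple xylem, probably with thinner walls, and with irregular or collapsed vessels where lignin loss is severe.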